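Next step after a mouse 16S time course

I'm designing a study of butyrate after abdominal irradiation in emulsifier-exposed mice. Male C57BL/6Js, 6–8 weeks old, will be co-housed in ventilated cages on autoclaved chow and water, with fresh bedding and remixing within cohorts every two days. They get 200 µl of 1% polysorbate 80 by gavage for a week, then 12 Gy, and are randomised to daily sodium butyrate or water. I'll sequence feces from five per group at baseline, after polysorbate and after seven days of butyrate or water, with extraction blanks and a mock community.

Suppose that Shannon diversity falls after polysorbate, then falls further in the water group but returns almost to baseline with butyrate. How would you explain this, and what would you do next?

Shannon diversity falls when taxa disappear or a few become dominant. Polysorbate can disturb the mucus habitat, and irradiation adds epithelial damage, inflammation and reduced feeding, so two successive falls are plausible.

Could ordinary drift over two weeks produce this? Young adult mice on constant chow usually have fairly stable diversity, and regular remixing limits cage divergence. More decisively, the butyrate and water groups are randomised and share the same timeline and husbandry, so drift with time would not explain why one recovers while the other declines. The initial fall is only a before-and-after observation, but the butyrate comparison does not depend on its cause.

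The likeliest explanation is that butyrate helps the injured gut recover conditions that suit a diverse anaerobic community. It supports the epithelial barrier and dampens inflammation, and its oxidation by epithelial cells helps keep oxygen out of the lumen. Depleted anaerobes could then rebound while blooms of organisms such as Enterobacteriaceae recede.

Next, use the existing sequences to see whether composition also returns towards baseline, since equal Shannon values can describe different communities. Then test whether the recovery benefits the host by measuring crypt survival, villus length, permeability and weight. If those improve, transfer stool from butyrate-treated and water-treated donors into antibiotic-treated recipients and irradiate them. Protection that travels with the stool would indicate that the restored microbiota contributes to butyrate's benefit.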